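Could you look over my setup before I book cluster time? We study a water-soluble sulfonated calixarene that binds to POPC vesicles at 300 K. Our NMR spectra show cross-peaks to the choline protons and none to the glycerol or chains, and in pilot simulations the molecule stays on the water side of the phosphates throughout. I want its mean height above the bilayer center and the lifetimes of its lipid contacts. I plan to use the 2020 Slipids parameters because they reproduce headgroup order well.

Your cross-peaks stop at choline, and the pilot runs also keep the calixarene outside the phosphates. That makes headgroup quality the right basis for your choice.

The 2020 release causes trouble when a solute sits among the esters. In POPC, its better headgroup comes with poorer order at the top of sn-1, and the two esters end up level although sn-1 should lie deeper. Depths and contacts measured against those groups can then mislead. Your molecule never reaches them, so go ahead with the 2020 parameters.

Use Verlet lists, particle-mesh Ewald and dispersion corrections, with both cutoffs at 1.4 nm. After equilibration, average the distance along the membrane normal between the calixarene's center of mass and the bilayer center. Give the phosphate position alongside it, and estimate uncertainties by block averaging.

Define a choline contact using the first minimum of the relevant radial distribution function, and record how long each contact survives. Run long enough to see many binding and release events, since the lifetimes depend on sampling both.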